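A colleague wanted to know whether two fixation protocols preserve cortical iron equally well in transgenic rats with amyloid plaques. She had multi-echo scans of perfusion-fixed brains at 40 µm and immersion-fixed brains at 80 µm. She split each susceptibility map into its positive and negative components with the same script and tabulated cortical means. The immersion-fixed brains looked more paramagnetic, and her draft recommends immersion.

Bring the 40 µm scans to 80 µm by cropping k-space at the same field of view, and reconstruct them afresh before comparing protocols. Start from denoised complex data and repeat unwrapping, background removal, per-echo inversion and DECOMPOSE-QSM. Hold kernel dimensions constant in millimeters. Resampling the existing maps would leave out the bias that arises during reconstruction.

A shared script does not make these groups comparable. In fixed amyloid-model mouse cortex, enlarging voxels from 30 to 90 µm pushes the paramagnetic mean (PCS) up and the diamagnetic magnitude (|DCS|) down. The two do not fade together, and identical tissue can appear to hold more iron. Her immersion group has both the larger voxels and the higher PCS.

Whether rats behave the same way needs testing. She should reconstruct her fine scans at 40, 60 and 80 µm, then chart net susceptibility, both components and |DCS|/(|DCS|+PCS) in one cortical region cleared of vessels and artifacts. Any protocol difference remaining at 80 µm still needs histological support, since PCS is not specific to iron.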